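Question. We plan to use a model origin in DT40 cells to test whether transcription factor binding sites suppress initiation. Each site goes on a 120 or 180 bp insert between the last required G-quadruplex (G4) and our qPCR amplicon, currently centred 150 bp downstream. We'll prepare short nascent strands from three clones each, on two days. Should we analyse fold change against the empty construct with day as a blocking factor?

Best answer. Before choosing a model, look at whether each group is sampled in the same way. A result leans toward whichever portion you happen to observe, and statistics can't separate that from treatment if the two always go together. In fly wing discs, slow-growing mutant cells cover less tissue in males, for unknown reasons, so a sample rich in females can imitate a rescue.

Your hidden variable is distance. You would read the control at 150 bp and the inserts at 270 and 330 bp, probably further down the peak. Inert DNA could look repressive.

Blocking by day is fine once you fix this. Nascent-strand signal can differ about twofold across less than 200 bp, although the evidence is limited and comes from deletion. Keep your present pair for the 180 bp inserts. Shift it 60 bp downstream for the 120 bp inserts and 180 bp for the empty construct, so that everything is read at 330 bp. Calibrate each pair on the corresponding genomic DNA, check that the profiles haven't shifted or broadened, and calculate fold changes from those matched amplicons.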